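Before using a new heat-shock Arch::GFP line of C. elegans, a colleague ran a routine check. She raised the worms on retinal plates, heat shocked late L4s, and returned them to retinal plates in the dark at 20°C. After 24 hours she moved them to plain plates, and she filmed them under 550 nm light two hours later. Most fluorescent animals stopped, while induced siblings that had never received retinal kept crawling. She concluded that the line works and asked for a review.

Her conclusion is sound. Moving worms to plain plates causes trouble when it happens around the time of heat shock, because free retinal seems to run short in about 6 hours and Arch needs about 12 to become fully effective. Her worms ate retinal for the whole 24 hours in which the protein accumulated. Loaded Arch stays functional for at least a day, so two hours on plain plates is no concern. She can score the films as usual and start using the line without changing her schedule.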